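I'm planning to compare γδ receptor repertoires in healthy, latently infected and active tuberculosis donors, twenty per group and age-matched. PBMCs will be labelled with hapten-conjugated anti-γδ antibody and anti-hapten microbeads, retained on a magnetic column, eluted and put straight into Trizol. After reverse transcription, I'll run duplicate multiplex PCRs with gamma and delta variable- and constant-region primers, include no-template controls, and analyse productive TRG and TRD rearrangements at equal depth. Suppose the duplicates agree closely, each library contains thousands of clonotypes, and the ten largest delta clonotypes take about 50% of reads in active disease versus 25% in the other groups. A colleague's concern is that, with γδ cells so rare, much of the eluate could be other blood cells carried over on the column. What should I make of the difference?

My first thought is that your colleague may well be right about purity. With γδ cells at a few percent of PBMCs, modest carryover could make up much of the eluate. But I need to ask what those other cells would contribute to this readout.

Monocytes, B cells and NK cells supply essentially no productive delta transcripts. Conventional αβ T cells delete the delta locus when they rearrange alpha, and the constant-region primer excludes alpha transcripts that use shared variable segments. Even a mostly impure eluate would therefore give delta sequences overwhelmingly from γδ cells. Gamma is less protected, because αβ cells retain TRG rearrangements, some productive and transcribed, but your difference is in delta.

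I also wonder whether patients with active disease yield so few γδ cells that sampling makes their repertoires look narrow. Doubling the top ten's share would need a severe bottleneck. Thousands of clonotypes per library argue against that, while closely agreeing duplicates argue against chance amplification of a few templates.

Finally, reads count transcripts, so activated clones could contribute somewhat more per cell. Moving from 25% to 50% by that route alone would require a selective threefold increase relative to the other γδ cells, which seems less likely than a change in clone frequencies.

I would take the result as a real concentration of the circulating delta repertoire in active tuberculosis, which column carryover does not explain. It is consistent with clonal expansion, although proportions alone cannot distinguish that from loss of other clones from blood, or establish antigen specificity.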